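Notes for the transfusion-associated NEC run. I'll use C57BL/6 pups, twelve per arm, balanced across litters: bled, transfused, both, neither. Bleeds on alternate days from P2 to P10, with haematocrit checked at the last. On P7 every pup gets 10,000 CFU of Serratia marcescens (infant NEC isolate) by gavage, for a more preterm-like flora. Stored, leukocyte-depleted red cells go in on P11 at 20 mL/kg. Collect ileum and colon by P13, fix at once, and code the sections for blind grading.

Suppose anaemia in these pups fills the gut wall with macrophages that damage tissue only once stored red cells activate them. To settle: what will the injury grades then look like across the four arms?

Under the stated mechanism, injury needs both a macrophage-rich gut wall and a trigger. Bleeding supplies the first, stored red cells supply the second, and only one arm receives both.

The Serratia deserves consideration because an isolate from NEC could injure bowel in its own right. Every pup receives it, but an equal inoculum need not have an equal effect, since an anaemic, leakier gut might admit more bacteria. To change the pattern, that would have to cause necrosis or activate the macrophages without transfusion. A single modest oral dose at P7, in dam-fed pups with an existing flora and no formula or cold stress, is much more likely simply to colonise. The supposition also makes macrophage damage conditional on red cells. The untreated and bled-only arms would expose any such background injury. The organism could still contribute to the combined effect, so the conclusion applies to colonised pups, but the ranking would hold.

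Bled pups also differ in handling and possibly growth. That may shorten villi slightly, but it is unlikely to destroy tissue, and it is shared by the bled-only and combined arms, whose comparison isolates the transfusion.

The grades should therefore be clearly raised only in the bled and transfused arm, with variable mucosal or deeper injury in ileum and colon by P13. The other three arms should all sit at or near zero. Bled-only sections should contain extra macrophages within intact architecture, so the result is an interaction, with no stepwise rise through the single treatments.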